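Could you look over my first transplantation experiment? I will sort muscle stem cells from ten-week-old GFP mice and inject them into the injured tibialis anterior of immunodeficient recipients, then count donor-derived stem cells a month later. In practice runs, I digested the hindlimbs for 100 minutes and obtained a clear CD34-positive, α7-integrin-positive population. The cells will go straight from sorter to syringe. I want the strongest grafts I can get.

Your cells can lose potency without ever seeing a dish. The digest itself turns on p38 and JNK, which drive premature activation and death. Replace the 100-minute incubation with about 40 minutes, and suppress both kinases from the start, because later cooling is too late.

Supplement your buffers that morning from DMSO stocks. The full dose is 10 µM SB202190 together with 2.5 µM SP600125.

1. Collect muscles in HBSS with 0.2% BSA, antibiotics and a tenth of the dose.
2. Chop them in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM) and MgCl₂ (5 mM), with the full dose.
3. Incubate at 37 °C with a gentle shake every 10 minutes.
4. At 20 minutes, allow the tissue to sink and move the liquid into ice-cold, fully dosed HBSS/BSA. This spares freed cells further digestion. Give the remainder 20 minutes in fresh, fully dosed enzyme solution.
5. Pool everything, pass it through a 40 µm filter, and pellet at 300 × g for 10 minutes.
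6. Use the full dose during a 10-minute red cell lysis, and a tenth in washes.
7. Label for 45 minutes on ice. Collect live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells, keeping the full dose through staining, sorting and collection.

Rehearse once beside a DMSO control. Expect weaker phospho-HSP27 and phospho-c-JUN after digestion, higher Pax7 and Calcr transcripts, and lower Myod1 and Cdkn1a. Viability, cells per gram and CD34 signal should improve, and about double the number should divide within two days. Don't be alarmed by Fos induction or an initial loss of PAX7 protein, since the drugs prevent neither. If release is poor, find the shortest workable digestion with a time course.

The engraftment benefit rests on little animal evidence, and the contribution of shorter digestion alone is untested. Include recipients of DMSO-only cells to measure your own gain.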